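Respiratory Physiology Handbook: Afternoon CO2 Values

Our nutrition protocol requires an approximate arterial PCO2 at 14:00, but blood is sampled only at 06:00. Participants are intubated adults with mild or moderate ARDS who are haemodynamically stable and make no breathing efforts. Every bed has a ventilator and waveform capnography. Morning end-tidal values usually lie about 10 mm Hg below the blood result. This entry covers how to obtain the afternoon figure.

1. Confirm that a pause is tolerable, then set 10 breaths per minute at an inspiratory-to-expiratory ratio of 1:2. This gives slow units 4 seconds to empty.
2. Hold end-inspiration for 10 seconds, since longer expiration alone leaves part of the gap.
3. Record the first exhalation's final PCO2, then restore the settings to maintain ventilation.
4. Do not add the morning gap, because the manoeuvre removes it on average. Expect readings 1–2 mm Hg above arterial (SD about 3).
5. Check occasionally against blood drawn just beforehand, as validation remains limited.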